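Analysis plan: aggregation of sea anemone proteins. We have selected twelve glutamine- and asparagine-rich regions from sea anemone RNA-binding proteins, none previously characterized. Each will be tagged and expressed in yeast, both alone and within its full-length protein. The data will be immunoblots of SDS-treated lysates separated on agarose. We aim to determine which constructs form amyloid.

Amyloids differ in their response to hot SDS. Some dissolve, some partly survive, and some migrate into agarose only once boiled. Requiring an unheated smear that disappears with heat would therefore exclude the most resistant candidates. Our criterion will be a polymer smear in either an unheated or a boiled aliquot.

Lysates will be cleared at 1,600 g for 10 minutes, brought to 1% SDS and 50 mM DTT, and divided. The halves will spend 7 minutes at room temperature or in boiling water, then run in adjacent lanes on 1.8% agarose with 0.1% SDS. Transfers will include the wells. Each gel will carry a soluble control and a heat-sensitive amyloid control, which must collapse on boiling.

Monomer alone in both lanes will be reported as no amyloid detected under these conditions. Two empty lanes will prompt checks of expression, clearing and transfer. Isolated domains and full-length proteins will be scored independently.

Because the evidence for entry only after boiling comes from one Sup35 ortholog, we assume nothing about its frequency. Positives will be followed up in cells for thioflavin T staining and hexanediol resistance.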